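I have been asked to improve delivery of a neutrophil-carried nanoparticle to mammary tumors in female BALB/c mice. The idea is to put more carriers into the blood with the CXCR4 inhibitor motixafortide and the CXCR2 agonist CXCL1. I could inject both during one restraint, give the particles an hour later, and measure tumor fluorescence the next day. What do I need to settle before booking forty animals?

The single restraint has to go. Another CXCR4 inhibitor, AMD3100, rapidly kills marrow-reconstituted C57BL/6 mice when injected together with CXCL1, even wild-type ones. They show no apparent harm when AMD3100 goes in first, at 5 mg/kg intraperitoneally, and CXCL1 follows 20 minutes later, at 40 µg/kg intravenously. Labs don't all get the same outcome, and motixafortide in BALB/c females might behave differently on either schedule, so I need my own check.

Do I even need two drugs? CXCL1 alone raises blood neutrophils roughly eightfold, which may supply enough carriers.

I'll assign a few mice each to vehicle, each drug alone, and motixafortide followed by CXCL1. Motixafortide gets its own approved dose and route, with a written 20-minute wait as my starting guess. I'll watch continuously under approved humane endpoints and count neutrophils at baseline and at 1, 2 and 3 hours.

If the sequence leaves the mice well and beats both single drugs, it goes into the tumor study. Otherwise, I'll rework the dosing before ordering the forty.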